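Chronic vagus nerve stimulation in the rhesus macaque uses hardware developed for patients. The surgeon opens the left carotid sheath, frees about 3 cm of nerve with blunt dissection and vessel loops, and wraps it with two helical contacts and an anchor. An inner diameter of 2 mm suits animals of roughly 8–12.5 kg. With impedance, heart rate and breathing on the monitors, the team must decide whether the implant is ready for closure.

A primate surgeon would notice that only one nerve has been accounted for. The macaque sympathetic trunk usually lies against the vagus and sometimes merges with it, so wrapping an intact cord can stimulate both and reverse the cardiac response. Impedance cannot reveal this.

Trace the trunk under magnification throughout the exposure, suspecting fusion if it seems missing. Dissect a distinct trunk away. Where the nerves merge, make an exception to preserving the epineurium: open their shared covering delicately and part them, sparing the fascicles. Seat the contacts, then the anchor, with the trunk outside every coil.

Under propofol with spontaneous breathing, deliver 30-second biphasic trains (30 Hz, 100 µs per phase), resting at least 30 seconds before and after. Increase from 0.2 mA until breathing reproducibly slows by over 20%, usually near 1 mA. Heart rate should barely fall. If it rises, inspect for sympathetic tissue, reseat and retest.

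Evidence for this warning sign is slender, and even careful separation leaves any sympathetic fibers traveling within the vagus.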